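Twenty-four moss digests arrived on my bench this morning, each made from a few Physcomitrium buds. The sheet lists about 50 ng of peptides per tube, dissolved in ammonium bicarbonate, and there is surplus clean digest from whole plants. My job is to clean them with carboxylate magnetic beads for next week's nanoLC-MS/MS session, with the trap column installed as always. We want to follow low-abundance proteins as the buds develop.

With only 50 ng, my main decision is what goes into the tube before the beads. If I add nothing, I will lose some peptides, most likely to surfaces. Polyethylene glycol at 0.01–0.1% can outweigh that loss altogether, with hydrophobic peptides gaining most.

Could SDS do the same job? Its safe concentration depends on peptide input. A 250 ng sample tolerates 5%, yet a 10 ng sample with 1% keeps only about a quarter of its identifications. I cannot assume that my buds fall on the safe side, so I choose PEG.

My bench order will be as follows.

1. I prepare aqueous PEG at 2% overall, split evenly among sizes 200, 400, 600, 3000, 4000 and 8000.
2. I supplement 14.25 µL of digest with 0.75 µL of this to reach 0.1%.
3. I introduce 6 µL of washed carboxylate beads, an equal hydrophilic and hydrophobic mixture at 50 µg/µL.
4. I mix in 399 µL acetonitrile by pipette to reach 95%, let binding run for 5 minutes, collect the beads magnetically for 2 and remove the solvent.
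5. I rinse them twice, fully resuspending in 500 µL acetonitrile each time.
6. I release the peptides with 54 µL of 2% acetonitrile, repeat, and spin both eluates together for 10 minutes at 20,000 × g.
7. I concentrate that supernatant and acidify it, making the final vial 0.001% in PEG 20,000.

The recipe rests on little replication, so this week I will rehearse with the surplus. Triplicates containing no PEG, 0.01% and 0.1% will go beside an uncleaned portion of the same digest. Plots of log2 intensity ratio and peak width versus retention time will show whether the late peptides return and the peaks stay sharp. If 0.01% does equally well, I will use it, because some PEG always risks reaching the instrument.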